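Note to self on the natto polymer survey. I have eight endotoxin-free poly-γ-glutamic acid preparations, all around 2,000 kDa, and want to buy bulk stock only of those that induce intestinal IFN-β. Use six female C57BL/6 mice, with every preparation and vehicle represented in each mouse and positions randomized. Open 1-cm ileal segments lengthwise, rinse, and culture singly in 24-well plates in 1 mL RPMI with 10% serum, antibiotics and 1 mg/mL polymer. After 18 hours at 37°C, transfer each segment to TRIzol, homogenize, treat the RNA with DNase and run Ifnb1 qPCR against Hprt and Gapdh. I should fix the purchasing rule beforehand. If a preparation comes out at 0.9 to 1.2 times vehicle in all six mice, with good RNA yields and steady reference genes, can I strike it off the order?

A flat result in all six mice would be hard to blame on noise, since each mouse supplies its own vehicle control and randomization handles position along the ileum. The question is whether an active preparation could give the same result.

The polymer first has to reach responsive cells. At 2,000 kDa it may cross mucus slowly, but the dose is high, the tissue is opened and all eight are similar in size, so access is a weak objection. Endotoxin is excluded.

Any responding cells then have to be in the segment when you collect it. Dendritic cells and other lamina propria leukocytes are plausible sources of IFN-β, and during overnight culture gut explants shed epithelium and leukocytes migrate into the medium, sometimes more so when stimulated. Moving only the segment into TRIzol leaves those cells in the well. Good yields and steady Hprt and Gapdh would not reveal the loss, because the remaining tissue, including muscle, supplies both.

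The message also has to survive until harvest. Ifnb1 mRNA typically peaks within a few hours of innate stimulation and decays quickly, while the protein leaves in the medium you discard. By 18 hours, a real response could be back at baseline. After lysis I see little to worry about: genomic DNA could flatten the ratios for this intronless gene, but your DNase step addresses that.

What survives is the risk that the response has ended or left the tissue before you sample it. That would affect all six mice alike, so their agreement cannot exclude it. An earlier harvest reduces both losses, and the medium retains secreted protein wherever the producing cells end up.

So no, do not strike a preparation on that result. I am confident the 18-hour negative is insufficient, though the preparation may truly be inactive. Move the harvest to about four hours, assay the medium for IFN-β as well, and include a known inducer such as DMXAA in each mouse. Strike a preparation when both transcript and protein stay at vehicle levels while that inducer clearly responds.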